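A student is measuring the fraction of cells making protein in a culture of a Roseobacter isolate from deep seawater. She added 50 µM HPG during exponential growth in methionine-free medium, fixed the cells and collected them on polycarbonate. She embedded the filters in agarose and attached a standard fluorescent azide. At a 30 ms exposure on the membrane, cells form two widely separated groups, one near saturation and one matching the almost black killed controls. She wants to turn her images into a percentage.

Observed brightness is background B plus signal S, which grows with incorporated HPG and click efficiency. Cells are missed when S is comparable to fluctuations in B. That happens in low-activity samples, which need picolyl azide, clicking before embedding and transfer to glass. Here, labelled cells nearly saturate the camera in 30 ms, so S dwarfs B. Halving background or improving efficiency would move essentially no cells across the gap. She should keep her preparation, place the threshold between the groups and report 100 × positive cells / total DAPI-stained cells.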